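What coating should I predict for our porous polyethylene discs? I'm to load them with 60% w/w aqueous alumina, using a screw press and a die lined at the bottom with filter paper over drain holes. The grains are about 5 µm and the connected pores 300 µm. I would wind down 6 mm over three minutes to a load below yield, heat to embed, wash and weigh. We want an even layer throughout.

Most people would ask whether the grains fit, but the openings are sixty times their size.

I'm more interested in how long the mixture spends under pressure beside an outlet that passes only liquid. Near its packing limit, a suspension can turn from cream to clay after a small loss of fluid. If that happens before it enters a cavity, further load mostly compacts it where it sits.

My filter paper provides that outlet, and my winding amounts to 2 mm/min. Calcium carbonate pressed into PLA at such speeds leaves a scarce coating, probably through this early dewatering. So I suspect I'll get a firm cake, a small mass gain and little alumina at the centre. I can't put a number on the shortfall, since the evidence is thin and concerns other materials. Drips from the die and a correct load reading would look reassuring, and I might wrongly decide that polyethylene won't hold alumina.

Plunger speed is the thing to test. The carbonate slurry needs about 100–200 mm/min, which would finish my stroke in roughly two to four seconds. I can't do that reproducibly by hand, so I'll move the die to a motorised frame and check overshoot on a spare. Keeping force and heating constant, I'll compare 2, 20, 100, 200 and 400 mm/min, and cut discs open to inspect their centres. For the real batch, I'll drive straight to the target load at a speed beyond which mass gain stops rising.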